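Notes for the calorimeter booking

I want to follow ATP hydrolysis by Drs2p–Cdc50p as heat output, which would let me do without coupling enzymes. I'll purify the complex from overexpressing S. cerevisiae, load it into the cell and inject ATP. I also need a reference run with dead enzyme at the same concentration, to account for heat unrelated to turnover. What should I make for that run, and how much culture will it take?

My first thought is to remove the phosphorylated aspartate, but D560N gives very little Drs2p or Cdc50p in this host. The cause is unknown, and measuring heat won't change the shortage. An equal volume of eluate would leave my reference run with far less complex. Concentrating it heavily could also concentrate detergent and spoil the buffer match.

E342Q suits the job. It blocks dephosphorylation and purifies with its partner at wild-type levels, so my normal culture volume will do. It retains the phosphorylation site, but I only need to stop sustained turnover.

I'll express it with Cdc50p from one plasmid, purify it beside wild type into the same buffer, and check both subunits on a gel before matching concentrations.

I shouldn't expect zero heat, since some PI4P-independent hydrolysis remains, probably from a contaminating ATPase. Each protein therefore needs runs with and without PI4P, all containing phosphatidylserine. Only wild type should show extra steady heat output with PI4P. I'll clone E342Q and book time for all four conditions.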